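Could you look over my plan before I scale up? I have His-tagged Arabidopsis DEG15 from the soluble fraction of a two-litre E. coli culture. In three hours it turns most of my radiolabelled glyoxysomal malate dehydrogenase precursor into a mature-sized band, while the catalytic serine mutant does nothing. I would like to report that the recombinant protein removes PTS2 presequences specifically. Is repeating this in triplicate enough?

Spend the next preparation on different substrates. Your precursor has an unusually susceptible junction, which unrelated proteases and nonspecifically acting DEG15 also cut correctly. The serine mutant identifies DEG15 as the cutter but cannot establish specificity.

1. Translate labelled thiolase and glyoxysomal citrate synthase precursors, and clear them at 50,000 × g for 20 minutes.
2. Purify enzyme that day and check it on a gel, because it degrades overnight.
3. Combine 10 µL each of enzyme and substrate at 30°C. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA, sampling at three hours and overnight.
4. Run buffer, serine mutant and mature marker lanes alongside.

Claim specific processing only if both new precursors give discrete mature products missing from the negative controls. These conditions are unvalidated, so include plant-derived dimer as a positive control if you can.

Be prepared for your bacterial enzyme to fail despite calcium and calmodulin. In that event, keep the standard, express the construct with its targeting signal in a deg15 knockout, and immunoblot for restored processing.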